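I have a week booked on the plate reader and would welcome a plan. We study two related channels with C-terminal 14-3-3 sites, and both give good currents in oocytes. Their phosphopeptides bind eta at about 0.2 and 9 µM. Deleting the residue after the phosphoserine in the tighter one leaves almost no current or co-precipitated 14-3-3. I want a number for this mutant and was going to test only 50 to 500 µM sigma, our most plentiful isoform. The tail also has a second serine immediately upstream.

Start much lower, and use eta. Current and co-precipitation both require phosphorylation, which this deletion may reduce. With excess 14-3-3 at concentration P, occupancy is roughly f × P/(Kd + P), where f is the phosphorylated fraction. Moderate losses in both terms can look like a knockout, but synthesis removes the phosphorylation defect.

1. Estimate from the parent, which matters most here. Multiplying 0.2 µM by 3 to 25 gives 0.6 to 5 µM, tighter than your other working channel. This factor comes from only two related tails, so let the titration test it.

2. Mix about 10 nM labelled mutant phosphopeptide with eta from 1 nM to about 100 µM. Include unphosphorylated peptide as a control. Fit signal = baseline + amplitude × P/(Kd + P), then add points around the fitted Kd. Try sigma afterwards, since isoforms can differ thirtyfold and sigma alone may miss binding.

3. Measure phosphorylation in its own experiment. Compare parent and mutant in a short kinase reaction, because a long one lets a slow substrate catch up. Estimate f in oocytes on phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls.

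4. Order peptides phosphorylated at each serine and at both. An upstream phosphate can push Kd to hundreds of micromolar, so kinase-treated material is an unreliable substitute.

5. Run both native tails alongside the mutant by the same method, since surface and solution values can differ fivefold. If the mutant binds at least as tightly as the weaker native tail, affinity alone does not explain the missing current. Look at f and at other partners, including the COPI retrieval coat, whose binding can be blocked by phosphorylation itself.

Treat the co-precipitation as a coarse threshold. Such assays can detect a 10 µM interaction yet barely register 200 µM, and they cannot separate weak binding from missing phosphate.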